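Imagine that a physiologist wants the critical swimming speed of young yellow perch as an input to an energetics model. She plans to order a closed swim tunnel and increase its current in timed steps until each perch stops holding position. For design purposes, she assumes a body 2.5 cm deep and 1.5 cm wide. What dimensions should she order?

A critical speed is calculated from the water velocities a fish endures in a particular channel, so it reflects both animal and apparatus. Treating the body's cross-section as an ellipse gives a = π × depth × width / 4. In a channel of area A, blockage is a/A.

Convention allows up to 0.10 and corrects the velocity afterwards. Yet juvenile grass carp in square sections narrowed by inserts lose almost a quarter of their critical speed between 0.02 and 0.09, with tail room to spare. Correction returns only about a fifth of the loss. Whether perch do likewise is unknown, but any such error would pass into her model.

She should therefore set a/A = 0.02, giving A = 50a. Here a is about 2.9 cm², so A is about 147 cm². A cheaper, tighter channel, preferably under 5% to begin with, would need to demonstrate agreement with that size before she relied on it.

She should order a section about 12 cm square and six body lengths long, with flow straighteners.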